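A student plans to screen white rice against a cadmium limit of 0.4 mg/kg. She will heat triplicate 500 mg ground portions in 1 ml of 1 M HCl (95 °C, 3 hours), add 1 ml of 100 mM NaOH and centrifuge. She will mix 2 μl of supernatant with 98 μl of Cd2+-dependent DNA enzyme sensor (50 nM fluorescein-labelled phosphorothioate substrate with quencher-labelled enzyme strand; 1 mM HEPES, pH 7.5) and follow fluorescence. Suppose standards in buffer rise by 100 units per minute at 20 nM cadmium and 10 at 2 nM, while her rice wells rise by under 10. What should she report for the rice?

At the limit, 500 mg of rice contains 0.2 μg of cadmium. Extracted into about 2 ml and diluted fiftyfold, this gives 17.8 nM, which should produce roughly 89 units per minute. A rate below 10 would then suggest less than about 0.045 mg/kg, provided the sensor works as well in the sample wells as in the standards.

The acid balance shows that it will not. Digestion uses 1 mmol of HCl, while the NaOH supplies only 0.1 mmol, leaving about 0.45 M acid. Fiftyfold dilution brings this to 9 mM, against just 1 mM HEPES, so the wells will be near pH 2. The rice would have to consume nearly all the remaining 0.9 mmol to prevent this, and its few tens of milligrams of protein and small mineral content could take up roughly a tenth at most. At that pH, fluorescein is barely fluorescent, and protonated bases disrupt the DNA enzyme's folding and activity. The wells would read low whatever their cadmium content, while standards made in buffer would look normal.

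Rice constituents such as phytate and peptides could also bind cadmium or disturb the signal. They would need to suppress the response about ninefold to make rice at the limit read below 10. After fiftyfold dilution, partial suppression is more plausible than that, and it can be assessed only once the acid is corrected.

She should report the test as invalid and the cadmium content as undetermined, without passing the rice. She should repeat it with the digest neutralised, using roughly 1 ml of 1 M NaOH added gradually, and with stronger buffer in both samples and standards, confirming pH 7.5 in the final mixture. Rice spiked with 0.4 mg/kg before digestion must show good recovery before a low reading counts as a pass.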